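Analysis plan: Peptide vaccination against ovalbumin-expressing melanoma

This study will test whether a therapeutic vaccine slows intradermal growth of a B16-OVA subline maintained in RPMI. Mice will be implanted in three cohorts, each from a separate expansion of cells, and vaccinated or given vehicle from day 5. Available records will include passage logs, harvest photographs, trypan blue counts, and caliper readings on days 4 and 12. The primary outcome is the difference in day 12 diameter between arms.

Batch eligibility will depend on culture history as well as viability of at least 95%. Any expansion that reaches 80% confluence at any passage will be restarted from frozen stock. In B16F10, crowding produces black, dendritic cells that pass dye exclusion yet establish tumors less well than gray-to-white cells, and poor establishment could obscure a vaccine effect.

That color association comes from one laboratory, and our subline and medium may pigment differently. We will therefore grade every pellet against a sparse culture of our own stock, then plot day 4 diameter and vehicle-arm day 12 diameter by grade. With three batches, this check is exploratory. If darker pellets consistently precede poorer tumors as batches accumulate, darkening will also trigger a fresh thaw regardless of viability.

Tumors under 2 mm on day 4 will be excluded before randomization within cohorts. Unless over 90% of mice exceed 2 mm, we will audit pigmentation, density, counting, viability and injection depth. Day 12 diameter will be modeled with terms for treatment and cohort.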